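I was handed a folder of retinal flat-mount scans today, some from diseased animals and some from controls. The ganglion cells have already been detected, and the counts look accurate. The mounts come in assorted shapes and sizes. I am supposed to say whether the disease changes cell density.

I should find out why the sizes differ, so I'll inspect the edges first. If dissection took more of the thinly populated periphery from diseased eyes, their densities will read high and their totals low, however accurate the detection. I need the same piece of retina from everyone. I see no orientation marks, so I'll center on each optic disc, take the largest radius preserved in every mount, and divide cells by actual tissue area inside it. I'll compare one value per animal and make no claims about anything farther out.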